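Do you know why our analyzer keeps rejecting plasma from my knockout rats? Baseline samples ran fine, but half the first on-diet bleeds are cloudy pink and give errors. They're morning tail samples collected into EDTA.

Most likely it's lipemia plus some hemolysis. Triglyceride-rich lipoproteins cause the cloudiness, free hemoglobin causes the pink, and both interfere with optical readings. Morning bleeds catch rats just after their night's feeding, and lipemic blood hemolyzes more easily. Cholesterol may also simply exceed the assay range.

Check the error codes, then spin an aliquot at about 10,000 g for 10 to 15 minutes. A cream layer confirms lipemia, while pink underneath confirms hemolysis. For lipids, use well-mixed, uncleared plasma diluted 1:5 and 1:10 in saline or the approved diluent, and check that the corrected results agree. Use the cleared layer only for other analytes, since removing the fat removes what you're measuring. Clearing won't fix hemolysis, so distrust AST and LDH.

Next time, fast for four to six hours if your protocol allows, noting the change from baseline. Warm the tail, let blood flow without milking, fill tubes to the mark, invert gently and separate within 30 minutes. Switch to the saphenous vein if the pink persists.

Knockouts may stay lipemic even when fasted, so the fallback is a plate assay with dilution and sample blanks. If the plasma looks like cream, watch those rats closely and call the vet about any lethargy or fast breathing, as they may be tolerating the diet poorly. If they're ApoE knockouts on a Paigen diet (about 21% fat, 1.25% cholesterol, 0.5% cholic acid), ask the vet today about returning to chow, since it can kill them suddenly within two weeks. Tolerance varies between labs, so check it in a small pilot before resuming.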